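Dear Tomas,

When is a low dose far too high? Researchers seeding a few brain vessel malformations in newborn mice get dozens with a vector dose that is modest for gene delivery. Delivery aims to reach many cells, whereas lesions need only rare events. Any yardstick retains the scale of its original job, and drags predictions towards it.

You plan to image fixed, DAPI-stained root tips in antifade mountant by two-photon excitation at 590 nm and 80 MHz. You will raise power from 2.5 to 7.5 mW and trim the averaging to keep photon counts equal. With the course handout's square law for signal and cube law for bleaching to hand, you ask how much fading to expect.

Your yardstick was made for other dyes, as that dose was made for other purposes. It forecasts their 27-fold acceleration, and could frighten you away from a useful setting.

The analogy can't supply DAPI's value. That comes from scant measurements, still unexplained, which put its bleaching exponent above 1 but at most 2, and its signal exponent near 1.7. Expect 3–9 times faster fading, up to 6.5 times fewer frames, and a calculated 0.5–1.4 times the bleaching per image.

Plan on the upper end, or about 1.8 if saturation holds the signal gain to fivefold. Then compare signal loss on fresh fields at both powers, at matched counts, before imaging the series.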